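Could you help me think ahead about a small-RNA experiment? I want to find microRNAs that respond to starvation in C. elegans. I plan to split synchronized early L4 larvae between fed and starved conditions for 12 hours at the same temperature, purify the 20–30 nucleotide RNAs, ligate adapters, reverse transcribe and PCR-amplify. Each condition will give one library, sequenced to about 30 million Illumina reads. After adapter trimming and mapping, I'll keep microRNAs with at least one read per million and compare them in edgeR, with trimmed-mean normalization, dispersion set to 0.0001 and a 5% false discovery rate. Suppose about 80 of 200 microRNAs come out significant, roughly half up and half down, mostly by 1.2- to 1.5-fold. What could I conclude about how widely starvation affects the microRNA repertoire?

You could conclude very little about how widespread the response is. That result would not show that starvation affects 40% of microRNAs.

With one library per condition, edgeR cannot estimate variation between cultures, so it relies on the dispersion you supply. A value of 0.0001 asserts a biological coefficient of variation of just 1%. Separate worm cultures and library preparations plausibly differ by roughly 10–30%, corresponding to dispersions of 0.01–0.09. At your depth, many microRNAs have thousands of reads and little counting noise, so ordinary differences of 1.2- to 1.5-fold will get tiny p-values. Two fed libraries could give you a similar list, and the nominal 5% false discovery rate would not hold. An even split between up and down is also what noise looks like after normalization.

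Some changes may be real, but these data cannot tell you which. Grow at least three, preferably four or more, independent fed and starved pairs, and let edgeR estimate dispersion with batch in the model. Roughly 5–10 million reads per library should suffice.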